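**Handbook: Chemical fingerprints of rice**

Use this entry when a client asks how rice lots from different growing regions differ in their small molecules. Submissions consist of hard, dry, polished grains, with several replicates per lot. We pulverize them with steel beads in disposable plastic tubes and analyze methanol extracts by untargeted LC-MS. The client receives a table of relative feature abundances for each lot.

These fingerprints arise from whatever dissolves and ionizes, whether it came from grain or container. Beads scratch even high-quality tubes, and solvent added afterward extracts contaminants that can suppress rice signals. Deleting blank peaks cannot undo this, so one-tube extraction is a poor economy.

1. Vacuum-dry the grain to constant mass so that moisture does not bias the weights.
2. Mill with clean, dry beads and tubes, because liquid hampers pulverization.
3. **Before adding solvent, pour the flour into a clean, tared tube and weigh it.** Exclude beads, scrapings and rinses, which carry contamination.
4. Extract in the new tube with 1 mL of methanol, keeping later volumes identical so that lots are comparable.
5. Remove background by dropping features under three times their intensity in milled, mock-transferred blanks. Check samples for polymer series from stray debris.
6. Report intensity divided by transferred flour mass, which corrects for losses.

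This precaution is extrapolated from limited experience with hair. Test it by extracting blanks with and without transfer and comparing their feature counts and total signal.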